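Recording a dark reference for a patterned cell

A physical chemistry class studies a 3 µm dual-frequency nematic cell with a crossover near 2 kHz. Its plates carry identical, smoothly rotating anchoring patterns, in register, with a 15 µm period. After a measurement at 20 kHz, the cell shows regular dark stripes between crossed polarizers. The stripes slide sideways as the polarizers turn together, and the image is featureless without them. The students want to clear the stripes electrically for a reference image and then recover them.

Such stripes arise wherever the local director lies parallel to either polarizer. Because the two anchoring patterns match, the director can follow their rotation smoothly through the whole cell. Turning the polarizers simply changes which positions appear dark.

A metastable disclination network would call for more care. Its lines can partly return after a low-frequency drive, so they are first destabilized by sweeping down through the crossover. Here, however, the stripes move with the polarizers and vanish without them. They are extinction bands in a continuous texture, and ordinary low-frequency switching is the right procedure.

1. Let the cell settle at zero field and at the temperature for which the crossover is known. Cross the polarizers, fix the camera exposure, and photograph the stripes.
2. Select a frequency well below crossover, such as 500 Hz, where the dielectric anisotropy is positive. Use an alternating signal with no DC offset.
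3. Raise the amplitude gradually toward about 10 Vrms. As the director stands upright, the retardation falls and the bright bands eventually fade.
4. Adjust the voltage until further increases make little difference. Faint contrast may remain because the surface layers stay anchored. Avoid needless voltage, since dielectric heating grows roughly as frequency times voltage squared.
5. Wait for a steady intensity and record the reference with the field still on. Note the voltage, frequency, and temperature.
6. Switch off and allow the cell to relax. Compare the result with the first photograph, and repeat the cycle to confirm that both images are reproducible.

The return of the stripes is the expected outcome. The surfaces impose this smooth pattern, and the bulk follows them again once the electric torque is removed. The students can proceed directly to their next measurement.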